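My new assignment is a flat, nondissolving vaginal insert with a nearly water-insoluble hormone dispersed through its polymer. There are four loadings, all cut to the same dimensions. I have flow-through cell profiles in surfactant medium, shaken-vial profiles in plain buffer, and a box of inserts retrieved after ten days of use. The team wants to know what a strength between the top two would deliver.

Scaling from the flow-through curves is tempting, but that instrument keeps supplying fresh solubilizing medium. In use, this insert sits in under a milliliter of fluid, just as a ring does. If that saturates despite absorption, stronger inserts will deliver about the same mass while looking quite different on the instrument.

I'll check whether the buffer curves coincide. That would only be a warning, since vials can saturate by themselves. The retrieved inserts will settle it, so extracting them comes first. Equal losses across loadings, well below sink release and with plenty left inside, would mean a ceiling.

Then I'll fit each sink curve with a burst and two exponential pools, freeze the amounts, and divide both rates by (1 + γ) to match mean ten-day loss. I need one γ per loading, because a single value would preserve differences that the body erases. I can interpolate γ to slow the new strength's sink curve.

I'm borrowing from limited ring evidence, so I'll estimate our own threshold and check the prediction of a withheld middle loading.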